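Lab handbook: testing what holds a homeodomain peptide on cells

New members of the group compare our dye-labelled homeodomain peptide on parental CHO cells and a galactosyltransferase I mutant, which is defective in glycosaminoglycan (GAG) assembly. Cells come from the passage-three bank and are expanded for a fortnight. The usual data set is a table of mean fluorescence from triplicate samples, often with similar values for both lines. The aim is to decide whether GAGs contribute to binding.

Writing "GAG-independent" beside similar means could dismiss a real interaction. An early-passage mutant can contain cells that make heparan sulfate (HS), and they can dominate within weeks. If a fraction f binds like the parent, observed difference = (1 − f) × true difference. At f = 0.9, just a tenth survives, and every replicate shares the error.

1. Check the cells at the binding passage, because everything else rests on this. Rest trypsinised cells in medium for about an hour, then stain both lines with anti-HS antibody 10E4. Include a viability dye and a secondary-only control to account for dead cells and nonspecific staining. Estimate f from the positive population in the mutant's flow cytometry histogram. The frequency and cause of mixing are unsettled, so check every stock.

2. Subclone a mixed mutant to recover a valid control. Seed 0.5–1 cell per well, confirm single colonies under the microscope, and stain about twenty clones. Keep one negative clone and a positive sibling.

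3. Freeze both early and restain with each experiment. Clones can stay stable over many passages, but yours need verifying.

4. Measure peptide binding by flow cytometry after incubation on ice, which limits uptake. Subtract each clone's unstained median from its peptide median. The corrected positive value minus the corrected negative value estimates GAG-dependent binding.

5. For independent evidence, add heparin or HS together with the peptide, starting at 0.03–3 µg per 100,000 cells. Compare with unsulfated hyaluronan. Selective inhibition supports recognition of sulfated GAGs. Failed competition cannot exclude it, since weaker binders may show little inhibition.

6. Label residual binding "HS-independent", because the stain does not assess other GAGs, sialylated glycans or sulfated lipids. Equal binding supports HS independence under your conditions only with a uniformly negative mutant, a positive parent and assay background excluded. Without staining, record it as inconclusive.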